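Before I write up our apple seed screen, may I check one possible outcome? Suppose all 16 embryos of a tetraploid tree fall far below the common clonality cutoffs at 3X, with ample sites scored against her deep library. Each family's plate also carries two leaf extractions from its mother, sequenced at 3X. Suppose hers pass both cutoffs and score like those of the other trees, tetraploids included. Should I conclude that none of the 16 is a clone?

That conclusion would be sound, and the leaf samples are the reason.

An entire tetraploid family failing can have a technical explanation. Some tetraploid apples, such as Malus platycarpa, produce so many wrong genotype calls in shallow screens that the mother fails to match herself. Under a common cutoff, her clones would then resemble outcrossed offspring. The sign of this is that low-coverage samples of her own DNA score well below those of other mothers.

Your two extractions test exactly that. They went through the same preparation as the embryos, at the same depth, and scored normally. They also confirm that the deep library belongs to the right tree. A clonal embryo should therefore land near them, and although a few clones narrowly miss a cutoff by design, that would not put a whole family far below it.

There is no reason to build a separate baseline or relax the standard for this tree. Apply the common cutoffs and record all 16 sampled embryos as non-clonal.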